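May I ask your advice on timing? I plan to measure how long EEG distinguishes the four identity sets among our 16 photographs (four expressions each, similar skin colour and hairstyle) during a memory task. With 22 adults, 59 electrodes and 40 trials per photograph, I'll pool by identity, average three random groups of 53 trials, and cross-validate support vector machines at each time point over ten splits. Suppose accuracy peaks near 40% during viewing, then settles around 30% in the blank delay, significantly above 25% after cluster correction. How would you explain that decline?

Consider what the visual cortex experiences during one trial. When the photograph appears, large populations of neurons respond in step to its contours, shading and facial shape, giving strong, repeatable scalp patterns. When the screen goes blank, that drive ends and the response dies away over a few hundred milliseconds. What remains is weaker maintenance activity, less tightly timed across trials, so less survives averaging.

One concern is that the same photographs enter training and testing, allowing the classifier to use image-specific features. These could contribute substantially, especially during viewing, despite the similar skin colour and hairstyle. However, the stated aim is to distinguish these four sets of photographs, for which such features are legitimate signal, and the test trials are separate. Holding out an expression would be needed only to claim identity coding that generalises to new images.

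Another is that delay accuracy could be a lingering sensory or offset response. That is plausible just after the picture disappears, but it would be expected to keep fading, so it explains a sustained plateau poorly.

The decline is therefore best explained as the transition from a strong stimulus-driven response to a weaker representation persisting in memory. Accuracy falls from about 15 to about 5 points above chance, so the sets remain distinguishable through the significant part of the delay, with approximate cluster boundaries. The drop does not mean that two thirds of the memory is lost, because accuracy measures how separable the scalp patterns are against noise.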